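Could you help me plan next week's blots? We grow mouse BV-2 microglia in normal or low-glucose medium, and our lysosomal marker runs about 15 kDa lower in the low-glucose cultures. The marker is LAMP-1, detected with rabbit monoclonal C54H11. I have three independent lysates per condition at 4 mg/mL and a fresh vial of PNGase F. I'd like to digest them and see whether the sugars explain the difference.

Your plan should work with the reagents you have. The combination to watch for is mouse LAMP-2 probed with GL2A7, where PNGase F is expected to erase the signal. Support for that is limited and results differ among labs, so check it against a mock if you ever use that clone. You are detecting LAMP-1 with C54H11, which has recognized its mouse target after digestion, so go ahead with the standard comparison.

1. Predict the product. Mature mouse LAMP-1 has about 380 residues, which at 0.11 kDa each comes to roughly 42 kDa. Allow a little extra for any O-glycans.

2. Take two 20 µg portions of every lysate. Bring each to 10 µL in 0.5% SDS and 40 mM DTT, heat at 100 °C for 10 minutes, and cool.

3. Add the supplier's reaction buffer and NP-40 to 1% for a final volume of 20 µL. The NP-40 keeps SDS from inhibiting the enzyme. Include the recommended amount of PNGase F in one tube and the same volume of water in its partner.

4. Incubate both tubes at 37 °C for one hour.

5. Run the two growth conditions together on a gel that resolves about 30-150 kDa. Transfer, check the membrane with a total protein stain, and probe with C54H11.

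6. Inspect the mocks, which should preserve your original difference. The digests should give sharper bands near the predicted size. If you see a ladder of intermediates, repeat with more enzyme or a longer incubation.

7. Compare the digested bands across all your replicates. If the two conditions now run together, conclude that they differ in N-glycosylation. If a gap remains after complete digestion, N-glycans cannot be the whole explanation, and you should consider O-glycans or cleavage of the polypeptide.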